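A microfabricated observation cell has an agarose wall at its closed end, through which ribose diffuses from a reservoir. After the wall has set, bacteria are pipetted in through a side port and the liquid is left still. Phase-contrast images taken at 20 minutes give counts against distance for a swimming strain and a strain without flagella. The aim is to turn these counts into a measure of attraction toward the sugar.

Begin with how cells reach the wall. Suppose filling leaves a stagnant, cell-free layer of width w against it. Random motion covers a mean squared distance of 2Dt along one axis, so crossing takes about t = w²/(2D).

For an illustrative w of 40 µm, non-swimmers with D ≈ 0.2 µm²/s need 4,000 seconds. Swimmers with an effective D ≈ 200 µm²/s need four. At 20 minutes, non-swimmers should therefore show a gap followed by a plateau, while even indifferent swimmers have filled the layer.

Now define P(x) as density divided by its distant plateau, with x measured from the gel. Near the wall, P for non-swimmers approaches zero, so dividing by it produces arbitrarily large enrichment without any attraction.

The denominator must come from cells that swim but do not respond. Use E(x) = P(test)/P(control), where the control is the same strain facing buffer, or a swimming receptor mutant facing ribose, at matched times.

The stagnant layer is a proposed explanation. Check it with inert cell-sized beads, which should also be excluded immediately after filling.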